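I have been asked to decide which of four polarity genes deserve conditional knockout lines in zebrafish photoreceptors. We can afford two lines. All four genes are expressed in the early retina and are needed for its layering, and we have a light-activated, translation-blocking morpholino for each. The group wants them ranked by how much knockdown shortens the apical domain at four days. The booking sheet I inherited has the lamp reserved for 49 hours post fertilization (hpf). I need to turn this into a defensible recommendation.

The usual approach is to uncage just before the event, and its flaw is that the cells still hold the protein they have already made. With differentiation starting near 52 hpf, a 49 hpf exposure could make all four genes look irrelevant, or simply favor the least stable protein. We would then spend months building the wrong lines.

My first decision is therefore to move the booking. Onset minus a lead of about 22 hours gives 30 hpf. I should not compromise on 42 hpf, since ten hours tends to produce little or nothing. Irradiating before the layers form feels wrong, but the remaining protein will probably see them through.

Next I will anneal each morpholino to its photocleavable sense strand at about 1:1. I will set the light dose by uncaging at 5 hpf and looking for the conventional phenotype, allowing up to about 20 minutes of exposure.

The lag is only loosely known, and a short-lived protein may need less, so each gene gets a pilot at 24, 30, 36 and 42 hpf. I will use its latest time with a robust phenotype and intact layering. No gene gets dropped as a negative unless staining shows depletion at 52 hpf. Injected siblings will stay unirradiated until fixation so that I can detect leakage.

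For the ranking, I need the apical fraction. This is the distance from the outer limiting membrane to the inner segment tip, divided by the distance from the outer plexiform layer to that tip. Cell counts go beside it, because I could lose half or more of the rods, and hitting redundant paralogs together could leave almost no photoreceptors to measure.

If the group wants evidence from a later intervention, I will look for direct protein inhibitors to add around 50 hpf. A blank result from late uncaging will not count against any candidate.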